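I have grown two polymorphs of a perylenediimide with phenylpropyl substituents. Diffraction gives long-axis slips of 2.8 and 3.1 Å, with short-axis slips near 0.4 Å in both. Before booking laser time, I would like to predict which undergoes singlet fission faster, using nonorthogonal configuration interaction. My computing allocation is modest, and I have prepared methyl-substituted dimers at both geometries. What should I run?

Rebuild those inputs with at least ethyl groups. A large lengthwise slip combined with a small sideways slip tends to put chain hydrogens beside carbons that carry the neighbour's active orbitals. Methyl stops short of that contact. The coupling can then be off by as much as a factor of about two, upward or downward, which could swap your polymorphs. Neither correct excitation energies nor agreement with hydrogen caps would expose the mistake.

First, display both crystal dimers with phenylpropyl intact and identify which atoms approach the opposite core.

Second, cut beyond those atoms, even if that requires more than ethyl. Orient the retained pieces to reproduce the crystal contacts, and hold the measured slips and plane separation fixed.

Third, generate ground, excited singlet, triplet, cation and anion wavefunctions for the monomers. CASSCF(8,8) is a sensible first choice.

Fourth, let both charge-transfer configurations mix with the singlet excitations to form the initial states, and separately with the triplet pair to form the final state. Expect this to increase the coupling roughly tenfold. Evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), with H and S denoting Hamiltonian and overlap elements. Include both exciton combinations, because the dark one may dominate.

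Fifth, reserve time for a full phenylpropyl calculation on each polymorph with contacts. Compare its coupling with the capped value at the same inexpensive level, add atoms back if they differ, and use the validated cap thereafter. Protect this part of your budget, because evidence that ethyl suffices is thin and the contact explanation is inferred from geometry.

Finally, compare V² exp(−ΔE/2kT), taking ΔE as the dynamically correlated triplet-pair energy minus the singlet energy. Hydrogen caps will serve for ΔE. If the gap between polymorphs does not clearly exceed the uncertainty from trimming, treat them as unresolved and measure both.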